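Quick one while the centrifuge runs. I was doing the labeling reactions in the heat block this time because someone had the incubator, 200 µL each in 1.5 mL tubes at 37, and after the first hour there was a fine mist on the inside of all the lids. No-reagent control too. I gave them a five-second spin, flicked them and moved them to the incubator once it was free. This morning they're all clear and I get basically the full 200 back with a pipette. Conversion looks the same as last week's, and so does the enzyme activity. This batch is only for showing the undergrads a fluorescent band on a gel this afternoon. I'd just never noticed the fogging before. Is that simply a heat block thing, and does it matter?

Yes, it's a heat block thing, and it hasn't hurt your samples. The block warms the bottom of the tube while the lid stays cooler, so a little water evaporates and condenses there. An incubator warms the whole tube evenly, which is why you haven't seen it before.

Spinning and flicking was the right response, and your volume, conversion and activity all confirm that the batch is fine for this afternoon. Fogging matters mainly with 10 to 20 µL reactions left for hours, where it can noticeably concentrate the sample. For those, use the incubator or a thermocycler with a heated lid.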